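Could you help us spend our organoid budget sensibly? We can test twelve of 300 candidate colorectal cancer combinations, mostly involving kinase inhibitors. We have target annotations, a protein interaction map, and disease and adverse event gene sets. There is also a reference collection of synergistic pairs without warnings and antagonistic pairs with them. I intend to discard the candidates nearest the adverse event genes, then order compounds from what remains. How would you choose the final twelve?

Drop that first filter, because it could discard your best candidates. By raw path distance, synergistic pairs without warnings are usually nearer to toxicity genes as well as cancer genes.

Build the shortlist from propagation instead. On STRING edges above 400, repeat p ← 0.5Wp + 0.5p₀ until stable, where W is normalized adjacency and p₀ is uniform over both drugs' targets. Rank the other genes, cut at the curve's elbow, and obtain positive-tailed preranked enrichment scores for separate disease and toxicity sets of 5–500 genes.

Within training folds of your reference collection, select disease sets scoring higher in synergistic pairs and toxicity sets scoring higher in adverse pairs. Heart and nerve toxicity sets may fail this requirement. In those same folds, choose normalized score cutoffs that maximize balanced accuracy. Disease sets vote +1 above their cutoff and −1 below, and toxicity sets vote oppositely. Average within each category, then across both, and choose twelve positive scorers.

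Check held-out specificity before ordering. Around half of adverse pairs may slip through, sometimes more, so the shortlist still needs safety testing.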